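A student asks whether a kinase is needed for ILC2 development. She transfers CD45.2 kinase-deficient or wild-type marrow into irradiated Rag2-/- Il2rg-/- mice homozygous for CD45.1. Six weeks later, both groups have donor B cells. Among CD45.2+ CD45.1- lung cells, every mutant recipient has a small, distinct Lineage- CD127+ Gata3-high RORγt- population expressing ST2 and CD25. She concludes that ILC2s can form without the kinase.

**1. When can a small ILC-like population in such recipients be wrongly credited to the graft?**

This can happen when donor and host share a CD45 allele and no other label separates them. Host lungs can retain immature Lineage- CD127+ cells, some Gata3-high, that lack ST2 and CD25. One then requires both markers and sets the gate against untransplanted hosts. The evidence is limited and labs differ in finding these cells, so anyone using that design should stain untransplanted mice from their own colony.

**2. Could host cells explain her population?**

No, they could not. Her hosts express only CD45.1, and she counted CD45.2+ CD45.1- events. Any residual host cells were excluded before she looked at Gata3. She has no need to genotype sorted cells or repeat the transfer to establish origin.

**3. What should she report?**

Her conclusion stands. The congenic stain establishes origin, while ST2 and CD25 show a mature phenotype. She should report donor ILC2 frequencies and counts per lung beside the wild-type values, since a kinase that is dispensable for making some ILC2s may still affect their number.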